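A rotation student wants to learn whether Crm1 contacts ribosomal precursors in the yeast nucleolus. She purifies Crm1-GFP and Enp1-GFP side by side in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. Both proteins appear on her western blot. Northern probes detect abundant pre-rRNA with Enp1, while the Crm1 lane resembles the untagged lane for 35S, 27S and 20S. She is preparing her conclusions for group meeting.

**Can she conclude that Crm1 avoids nucleolar particles?**

No. Its known cargoes, pre-40S and pre-60S, are missing too. Her buffer can lose all Crm1 associations with pre-ribosomes while serving Enp1 perfectly well.

**How should she repeat the experiment?**

She should replace the entire binding and wash buffer with 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% final NP-40 Alternative, plus protease and RNase inhibitors. Extra Ran is unnecessary. After breaking cycloheximide-treated cells in low-salt HEPES/magnesium buffer, she mixes 250 µl cleared extract (15 A260 units) with 500 µl of the new buffer. Binding to 25 µl anti-GFP beads takes two hours at 4°C, followed by four washes. One fifth goes to the western and the rest to RNA extraction.

**What would make the result convincing?**

Crm1 should enrich 35S, 27S, 20S and 25S, whereas Pwp2 in the same buffer should recover 35S and 23S without later species. Because the supporting evidence is thin, she should also compare both formulations on one extract.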